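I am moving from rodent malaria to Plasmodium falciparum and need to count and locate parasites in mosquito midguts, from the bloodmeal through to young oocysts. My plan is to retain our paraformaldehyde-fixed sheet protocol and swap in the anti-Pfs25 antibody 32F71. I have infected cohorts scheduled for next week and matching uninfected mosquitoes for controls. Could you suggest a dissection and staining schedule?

Change the preparation before scheduling anything. Paraformaldehyde-fixed ookinetes apparently escape recognition by 32F71, so you could score heavy infections as negative while your uninfected controls look perfect. Evidence on the mechanism is thin, but you can check the effect by staining one batch of known positive bloodmeal ookinetes with and without fixation.

For bloodmeal counts, dry homogenate onto coated slides and give it two minutes in ice-cold acetone before staining.

At 28–32 hours, collect blood-filled guts for oriented, complete 2 µm serial sections, roughly 300–400 each. Read them with Giemsa at 400–1000×, following individual parasites and separating those yet to invade, those within the epithelium and oocysts. Flat sheets would need a separately validated stain.

At 56–62 hours, put whole, unfixed guts into FITC-32F71 in detergent-free PBS. Try 30 minutes at room temperature and titrate. Wash, orient and promptly image the basal oocysts within containment.

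On day 10, count oocysts in reserved mosquitoes. If these are plentiful and your early slides were empty, the early detection failed.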